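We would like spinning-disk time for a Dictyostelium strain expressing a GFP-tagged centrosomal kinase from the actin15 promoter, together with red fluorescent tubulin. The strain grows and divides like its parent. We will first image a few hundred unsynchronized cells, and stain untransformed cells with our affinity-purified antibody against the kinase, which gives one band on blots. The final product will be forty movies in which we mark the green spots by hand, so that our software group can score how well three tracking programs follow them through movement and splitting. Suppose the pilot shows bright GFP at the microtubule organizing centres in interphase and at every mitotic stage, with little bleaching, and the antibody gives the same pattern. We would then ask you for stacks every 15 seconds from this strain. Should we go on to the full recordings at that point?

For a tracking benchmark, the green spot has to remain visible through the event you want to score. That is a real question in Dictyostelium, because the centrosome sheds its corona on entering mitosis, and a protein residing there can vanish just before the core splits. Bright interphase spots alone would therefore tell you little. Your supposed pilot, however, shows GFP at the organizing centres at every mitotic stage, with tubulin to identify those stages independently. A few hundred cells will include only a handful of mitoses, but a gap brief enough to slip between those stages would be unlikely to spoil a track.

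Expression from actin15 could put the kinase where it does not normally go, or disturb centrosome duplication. Normal growth and division argue against a serious duplication defect. The antibody cannot settle the location, since cross-reaction with a permanent centrosomal protein of similar size could give both one band and the same pattern. Does your result depend on where the native kinase sits? The programs will be scored against hand marks on the same green spots, so a fusion that stays at the centrosome longer than the native protein serves you perfectly well. You are making no claim about the kinase's own timing.

Stacks every 15 seconds should give dozens of time points across a mitosis of roughly ten minutes. The daughter spots will at first be too close to resolve, but that limit applies to the annotators and all three programs alike. Repeated stacks deliver more light than a survey, so use the short exposures that a bright signal allows, and watch that the first few cells finish dividing.

If the pilot looks as you describe, I would go on to the forty movies with this strain at the planned interval.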